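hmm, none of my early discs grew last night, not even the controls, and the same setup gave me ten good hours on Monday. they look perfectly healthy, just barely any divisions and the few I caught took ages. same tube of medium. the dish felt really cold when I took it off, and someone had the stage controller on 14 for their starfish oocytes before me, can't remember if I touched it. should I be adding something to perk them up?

No, don't add anything. The stage was almost certainly still at 14 °C. That would slow the cell cycle and drag out each mitosis while leaving the discs looking healthy, and it explains the cold dish and the controls stalling too.

Check the controller's setpoint or log, or the image metadata if temperature is recorded. Set it to 25 °C, or whatever you used on Monday, and give the stage and objective 30 to 60 minutes to settle. Then measure a dummy dish of medium with a probe, because the sample can sit a few degrees off the display. Check for a separate objective cooler or circulating chiller too, as an immersion lens can pull a lot of heat out of the dish.

Run fresh discs in the same medium and watch the first hour or two before leaving them overnight. If divisions are back to Monday's pace, you're sorted. Only if they're still sluggish at a measured 25 °C would I make up fresh medium with fresh supplements and compare it with the old tube.

Leave last night's run out of your growth data, even if those discs pick up on warming. It's worth adding the setpoint to your startup checklist, since the starfish will probably be back.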